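The calcium-binding drug BAPTA-AM is meant to reveal whether cells need calcium specifically to discard damaged mitochondria. At the customary dose it also stalls the cell's general recycling pathway, which exaggerates that need.

Bafilomycin is meant to reveal whether a vanishing protein is digested in lysosomes. Prolonged treatment can strand the protein earlier, in the Golgi, probably because the pump it inhibits works there too. Delivery to lysosomes is then underestimated.

Both reagents disturb a second process that feeds the measurement. Consider a case from wound care.

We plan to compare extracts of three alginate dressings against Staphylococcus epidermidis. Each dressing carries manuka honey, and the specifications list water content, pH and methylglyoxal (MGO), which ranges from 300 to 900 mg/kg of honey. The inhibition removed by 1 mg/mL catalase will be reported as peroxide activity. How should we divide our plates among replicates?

Replication must wait until we know what the subtraction measures, since repeats reproduce a reagent's side effects faithfully. Catalase corresponds to the drugs, and inhibition by MGO to the second process. In honey assays, catalase can partly relieve that inhibition, for reasons still unproven. As with BAPTA-AM, the target would get too much credit, and dressings differing in MGO could seem to differ in peroxide. For extracts this is a suspicion to test.

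Before adding replicates, therefore, reserve wells for artificial honey matched to each extract's MGO, diluted identically, with and without catalase. Keep untreated, catalase-only and sugar-only wells too. Record for 24 hours, because sub-inhibitory manuka mainly lengthens lag. Time each well to 10% of the untreated maximum density, and subtract the time for broth with the same catalase treatment. Then replicate extracts and MGO controls equally, starting with perhaps three independent cultures. Claim peroxide activity only where catalase shortens the extract's delay more than its control's, beyond replicate error.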